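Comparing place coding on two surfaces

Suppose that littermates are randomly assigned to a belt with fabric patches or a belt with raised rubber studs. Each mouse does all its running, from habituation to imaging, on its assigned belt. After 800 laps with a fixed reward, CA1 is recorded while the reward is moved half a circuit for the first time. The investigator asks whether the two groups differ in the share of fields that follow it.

Whether CA1 fields follow a reward can depend on the environments an animal has already learned. A second environment with the same task can favor goal coding even after equal training, although laboratories disagree and anyone using successive belts should check locally. Here, each mouse knows only one belt, so order cannot explain a difference.

Proceed with the ordinary comparison. Among cells with reliable fields before and after the move, calculate each mouse's fractions of stationary, reward-following and intermediate fields. Compare the groups using mice as replicates.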